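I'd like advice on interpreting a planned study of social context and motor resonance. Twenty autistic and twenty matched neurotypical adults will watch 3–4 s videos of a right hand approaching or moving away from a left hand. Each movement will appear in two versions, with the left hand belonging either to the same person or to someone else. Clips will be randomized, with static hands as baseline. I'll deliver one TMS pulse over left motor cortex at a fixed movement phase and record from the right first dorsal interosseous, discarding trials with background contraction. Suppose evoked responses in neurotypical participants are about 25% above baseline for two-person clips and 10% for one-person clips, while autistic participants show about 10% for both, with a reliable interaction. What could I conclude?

Motor evoked responses track the muscle activity being watched, so I would first ask whether the two-person clips simply show more index finger effort. That would require a substantial, systematic difference between versions, enough to raise facilitation from 10% to 25%. Here each movement is paired across contexts, the intended change is who owns the other hand, and the pulse arrives at the same phase. Both groups also see identical clips and respond equally to the one-person versions. Incidental movement differences are therefore an unlikely explanation for the interaction. Randomization handles drift, and rejecting trials with background contraction guards against participants tensing their own hands.

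You could conclude that two-person context increases corticospinal facilitation during action observation in neurotypical adults, and that this modulation is reduced in autistic adults, by about 15 percentage points in your sample. Report its confidence interval, since twenty participants cannot establish that the autistic effect is exactly zero. The pattern supports comparable basic motor resonance for these movements, with weaker modulation by social context in autism.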